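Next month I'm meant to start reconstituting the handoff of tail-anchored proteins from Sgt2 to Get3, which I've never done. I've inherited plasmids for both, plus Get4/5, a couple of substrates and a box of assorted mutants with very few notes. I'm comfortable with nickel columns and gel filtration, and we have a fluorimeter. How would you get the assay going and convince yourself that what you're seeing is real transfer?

I'd start with a pulldown assay and add fluorescence once that works. Sequence the plasmids first, then purify Get3 and Get4/5 by nickel and gel filtration. Coexpress Sgt2 with a tagged substrate, ideally Sec22 or Bos1, and purify the complex without detergent, discarding anything in the void volume. Free substrate aggregates, so making this donor is the crucial step.

Try 0.5 µM donor, 1 µM Get3 dimer, 1 µM Get4/5 and 2 mM ATP in 50 mM HEPES pH 7.5, 150 mM potassium acetate, 5 mM magnesium acetate and 1 mM DTT. Sample over ten minutes at 25°C, capture Get3 through a unique tag, and blot both fractions for substrate and Sgt2.

Real transfer means that substrate leaves Sgt2 and appears on Get3 without equivalent Sgt2 following it. It should slow markedly without Get4/5 and fail with a Get3 groove mutant. The best test of direct handoff is resistance to excess calmodulin with calcium, which traps released substrate. Insertion into yeast microsomes then shows that the product is functional.

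For kinetics, put a donor dye beside the transmembrane segment and an acceptor on Get3, using unlabelled Get3 to control for environmental changes in fluorescence. Avoid blanket cysteine labelling of Get3, which needs its zinc-binding pair. If the donor complex aggregates, translate the substrate in a PURE system containing Sgt2.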